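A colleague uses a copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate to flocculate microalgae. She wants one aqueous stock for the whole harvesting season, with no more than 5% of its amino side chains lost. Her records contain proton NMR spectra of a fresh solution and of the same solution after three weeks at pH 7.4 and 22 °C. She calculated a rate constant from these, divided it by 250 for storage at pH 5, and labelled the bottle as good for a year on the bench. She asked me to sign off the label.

Side-chain loss from these polymers is not proportional to bulk hydroxide, and it runs fastest at the start. Moving from pH 7.4 to 5 slows the first day's hydrolysis only about sixfold to sevenfold, and later hydrolysis about twentyfold. Dividing by 250 is therefore the larger error, and her three-week average also hides the fast phase. Neighbouring amines may explain the weak pH response, although that is unproven.

I would relabel the bottle in days. Her loss budget is B = −ln(1 − 0.05) = 0.051, less any hydrolysis already present. With a provisional initial rate k1 of 0.016 per day at pH 5 and 22 °C, B/k1 gives about three days.

To claim longer, she should follow the released fraction x in her actual stock immediately, several times on day one, and daily for at least a week, checking pH throughout. Plotting −ln(1 − x) against time gives early and late slopes, k1 and k2, meeting at t1. If B exceeds k1·t1, the limit is t1 + (B − k1·t1)/k2. Otherwise it remains B/k1. She should use upper confidence bounds on both rates and confirm with a separate batch aged to expiry.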